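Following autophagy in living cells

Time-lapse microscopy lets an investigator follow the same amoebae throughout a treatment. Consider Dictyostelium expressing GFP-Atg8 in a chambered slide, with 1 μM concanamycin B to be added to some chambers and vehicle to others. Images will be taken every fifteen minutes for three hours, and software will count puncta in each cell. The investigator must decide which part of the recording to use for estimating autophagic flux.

The customary choice is the frame where treated and control wild-type cells differ most, but those curves cannot show whether all of the difference depends on autophagy. At this dose, flux in Dictyostelium is clearly blocked after about two hours. The same exposure produces a mild change in puncta number in the atg1 knockout. Since that strain forms no autophagosomes, its response cannot be canonical flux.

The pilot recording should therefore include the knockout, carrying the same reporter, in both drug and vehicle chambers. For each strain, plot treated minus vehicle counts against time, using independent repeats. Look for a window in which wild type has accumulated puncta measurably and the knockout's change is still slight beside the effect of interest.

One hour is too short for a clear block, and 1.5 hours is a usable compromise, although it is not guaranteed to leave the knockout untouched. Examine the 1.5-hour frame first, fix the endpoint from both strains' curves, and use it for relative flux estimates even if later frames look more striking.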